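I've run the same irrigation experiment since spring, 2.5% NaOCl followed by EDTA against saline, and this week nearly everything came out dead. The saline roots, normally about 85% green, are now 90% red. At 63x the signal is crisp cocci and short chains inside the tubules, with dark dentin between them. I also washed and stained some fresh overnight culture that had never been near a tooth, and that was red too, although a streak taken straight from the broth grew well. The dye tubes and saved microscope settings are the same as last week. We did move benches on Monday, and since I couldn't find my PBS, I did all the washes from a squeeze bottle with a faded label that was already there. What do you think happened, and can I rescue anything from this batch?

That squeeze bottle very likely held 70% ethanol or isopropanol, which opens membranes to propidium iodide while preserving cell shape. Your culture grew before washing and was red afterwards, which points to something in the wash or stain. Another disinfectant, such as a quaternary ammonium cleaner, would do the same. Much less likely, the working stain was mixed with too much PI.

Set the bottle aside and run this check, which takes about an hour:

1. Split a fresh culture three ways. Wash one part in new sterile saline and one from the bottle. Treat the third with 70% ethanol for 30 minutes.
2. Spin down, resuspend all three in fresh saline, and plate a little of each for confirmation tomorrow.
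3. Stain and image as usual. Green cells from saline and red cells from the other two settle it.
4. If the saline cells are red too, remake the stain in fresh diluent, then try a borrowed kit and check the green channel with a known good slide.

If it was the bottle, viability data from every root it touched are lost, including the treated ones. Restaining won't reverse the damage, and you can't subtract it using the controls. You can still use those roots to measure colonization depth and the proportion of infected tubules, with both channels combined and the wash noted.

Any roots or matching halves that escaped the wash are worth staining, provided you compare them with controls stored equally long. Colony counts sampled before washing also stand, as do your results from before Monday.

For the repeat, start colonizing replacement roots now, since that is the slow step. Wash from dated tubes of sterile 0.85% saline, and put a little live culture through that day's wash and stain before committing any teeth.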